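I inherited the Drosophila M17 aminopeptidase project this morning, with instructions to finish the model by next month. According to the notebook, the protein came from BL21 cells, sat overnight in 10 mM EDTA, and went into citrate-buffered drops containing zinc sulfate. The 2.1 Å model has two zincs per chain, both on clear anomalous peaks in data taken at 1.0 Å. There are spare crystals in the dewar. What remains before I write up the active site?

I still need evidence that those atoms are zinc. Manganese picked up in the cells can survive EDTA and resist exchange at both positions, and it also gives anomalous peaks at 1.0 Å. Reports of this are sparse, so I have to test our own crystals. Geometry will not settle it, because restraints can hide a 0.1 Å difference.

I'll back-soak a spare and check its fluorescence for lines at 5.90 keV (Mn) and 8.64 keV (Zn). Most importantly, I'll collect from that one crystal on either side of the zinc edge, at 0.98 and 1.305 Å, without merging Friedel mates. Both anomalous maps get model phases and the same resolution limit, with sulfurs as my yardstick.

At the longer wavelength, zinc should shrink to a fifth, whereas manganese should grow by about 60%. Iron, cobalt, nickel, and copper would grow too, so I need the spectrum to name the element.

If it is manganese, I'll switch scattering factors and use Mn–O distances of 2.15–2.2 Å. Either way, I'll refine each occupancy separately, since citrate may have depleted the sites.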